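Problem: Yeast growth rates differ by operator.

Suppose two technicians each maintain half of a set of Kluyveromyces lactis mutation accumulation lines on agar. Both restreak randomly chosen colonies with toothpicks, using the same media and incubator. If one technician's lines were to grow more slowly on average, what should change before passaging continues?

The first thing to standardize is which cells leave each colony. In E. coli transferred daily on LB agar for months, center picks give slower-growing lines with better heat and ethanol survival than edge picks. Random colony choice and single-cell bottlenecks do not prevent this. Whether yeast behaves similarly is untested, so treat position as an uncontrolled variable without assuming that it explains the gap.

For the existing lines, record where each technician picks. Comparison with the ancestor cannot diagnose a position effect, because accumulation lines tend to slow down anyway. That takes center and edge lines passaged in parallel. Without them, report position as a possible bias.

For future transfers, have both technicians mark plates before spreading, select the colony nearest the mark, and harvest at one agreed age. They should suspend the whole colony in PBS and mix well, so that each region contributes according to its cell numbers. Freeze the current lines, log the transfer number at the changeover, and spread every subsequent plate from a dilution of that mixture.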